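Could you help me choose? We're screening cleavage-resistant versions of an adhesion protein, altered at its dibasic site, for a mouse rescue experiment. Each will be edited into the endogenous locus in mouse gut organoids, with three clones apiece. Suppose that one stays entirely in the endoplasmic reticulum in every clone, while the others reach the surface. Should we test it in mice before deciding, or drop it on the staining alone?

People often blame retention on overexpression, but you're using the gene's own locus.

You would be letting appearance speak for function, which misleads when a candidate clears an early hurdle and falls at a later one. Hormone-deficient fly larvae fed cholesterol can moult once and look rescued, probably on residual enzyme activity, and then stall. Similarly, an adhesion protein with both basic residues changed to alanine can localize normally and still give a null-like mouse, which is why single substitutions and comparisons with knockouts are preferred.

That error requires a pass, however, and your variant would have failed. A protein confined inside the cell cannot do its adhesive work at the surface. Rejecting such candidates is exactly what cell assays are good for. Drop it on the staining, make no mice from it, and continue with the variants that reach the membrane.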